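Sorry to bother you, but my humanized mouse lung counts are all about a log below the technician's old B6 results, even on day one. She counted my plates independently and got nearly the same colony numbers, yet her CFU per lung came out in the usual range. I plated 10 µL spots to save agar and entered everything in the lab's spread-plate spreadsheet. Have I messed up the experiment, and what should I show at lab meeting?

Your experiment is very probably fine. The spreadsheet almost certainly assumes a 100 µL spread plate, so entering counts from 10 µL spots makes every result exactly tenfold too low. That would explain why the technician gets the same colony numbers but normal CFU per lung. A mouse strain difference or a low inoculum couldn't give two answers from the same plates.

To confirm it, look for the plated volume in the sheet, which may be buried in a formula as a division by 0.1 or a multiplication by 10. Then work through one mouse by hand with her. CFU per lung is the mean colonies per spot, multiplied by the dilution factor and homogenate volume in mL, divided by 0.01 mL. For example, 20 colonies at 1:100 from 1 mL of homogenate is 200,000 CFU, whereas the spread-plate formula gives 20,000. If you summed several spots, use their combined volume. If the volume turns out to be right, compare your dilution labels, homogenate volume and any correction for using part of the lung.

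Save a copy of the sheet with plated volume as a visible input, and recalculate from the raw counts. There's no need to repeat anything for this error. Do flag any day-one samples with very few or no colonies, because plating a tenth of the volume raises your detection limit tenfold. Next time, use spread plates for that timepoint and keep spots for the heavier burdens.

At lab meeting, show the corrected log CFU for each mouse, with group means and the detection limit, and label the B6 results as a historical reference. Once you've confirmed the cause, one sentence covers it: "The template assumed 100 µL and I plated 10 µL, so I corrected the calculation, and the counts were independently checked."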